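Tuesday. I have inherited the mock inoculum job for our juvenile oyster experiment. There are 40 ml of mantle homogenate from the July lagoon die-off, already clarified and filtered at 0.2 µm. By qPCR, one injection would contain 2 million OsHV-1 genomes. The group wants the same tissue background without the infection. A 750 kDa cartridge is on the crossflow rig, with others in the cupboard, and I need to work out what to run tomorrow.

The fitted cartridge looks adequate on virion size, but it could pass about one genome in twenty, some in infectious particles. That leaves 100,000 per animal, and my mock might be as deadly as the homogenate.

I will mount 500 kDa instead, measure the residual dose, and compare survival in susceptible juveniles injected with permeate, feed or seawater. Evidence for that cutoff is sparse, especially with undepleted homogenate, so the animals decide. Excess permeate deaths mean refiltering or going tighter. If only the feed kills, I will label the permeate "no infectivity detected".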